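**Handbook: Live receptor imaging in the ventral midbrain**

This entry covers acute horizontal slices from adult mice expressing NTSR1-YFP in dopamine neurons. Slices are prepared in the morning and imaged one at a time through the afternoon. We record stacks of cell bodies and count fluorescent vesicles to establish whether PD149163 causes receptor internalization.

1. Section at 250 μm in carbogenated sucrose cutting solution at 4 °C to limit damage.
2. Allow 30 minutes at 33 °C, then store at room temperature. **Include 1 μM SR48692 throughout storage, and optionally from the start of recovery.** This reversible antagonist guards against neurotensin probably released by sectioning. Without it, receptors can internalize early and blunt the measured effect.
3. Switch to drug-free, carbogenated ACSF at 31–34 °C only when imaging, so protection lasts until the baseline stack.
4. After that stack, give 10 μM PD149163, which is enough to act despite carryover. Image every quarter hour for an hour.
5. Compare each slice with its own initial count, because some puncta always remain. Untreated and continuously blocked controls should show no rise.
6. Replace agonist-exposed parts, and clean antagonist-exposed parts with 70% ethanol followed by water, to avoid dosing the next slice.

Evidence for the improvement is limited, so include unprotected slices when setting up. Remaining antagonist may bias kinetics, potency and low-dose responses.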